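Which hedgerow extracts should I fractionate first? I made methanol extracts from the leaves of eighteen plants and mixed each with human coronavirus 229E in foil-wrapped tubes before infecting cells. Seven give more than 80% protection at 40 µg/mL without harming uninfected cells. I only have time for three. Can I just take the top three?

That ranking may only reflect pheophorbide A, a widespread chlorophyll derivative. Traces can account for all the protection against an enveloped virus, even under foil. Measure it by HPLC at 650 nm against a standard, and run a pure-pigment dose-response curve in your exact assay. Multiply each extract's dose by its pigment mass fraction, then read the predicted protection off that curve. Fractionate the hits that beat their prediction most, beyond measurement and curve uncertainty. Dilute and retest wherever predictions approach 100%. Labs report mixed results, so check that the pigment is active at your concentrations.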